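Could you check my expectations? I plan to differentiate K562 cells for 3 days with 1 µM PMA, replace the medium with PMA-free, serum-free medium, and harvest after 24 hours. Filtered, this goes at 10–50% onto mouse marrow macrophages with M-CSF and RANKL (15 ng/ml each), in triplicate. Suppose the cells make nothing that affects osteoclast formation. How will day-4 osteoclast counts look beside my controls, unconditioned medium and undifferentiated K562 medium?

PMA is a very lipophilic activator of protein kinase C that works at around nanomolar concentrations. It partitions into membranes and sticks to plastic, so cells loaded with 1 µM for three days can release it into fresh medium. Filtering removes cells but won't reliably remove PMA.

Would enough come through to matter? You describe a medium change without washes. If roughly 1% of the old medium stays behind, that gives up to about 10 nM in the conditioned medium, or 1–5 nM on the macrophages, before counting anything released from the cells. Some will be metabolised or lost to the filter, but you have no comfortable margin below an active dose. Marrow macrophages respond strongly to PMA, which can disturb their M-CSF and RANKL signalling, and neither of your controls contains any.

So I wouldn't expect three matching groups, even if the cells make nothing relevant. The two controls should look similar at matched percentages, apart from some nutrient depletion at 50%, while the PMA-treated K562 medium will probably differ in a dose-dependent way. My best guess is fewer multinucleated TRAP-positive cells, through impaired differentiation or loss of precursors, though I'm less sure of the direction and size than of the risk. It could look just like a secreted inhibitor, and triplicates would simply reproduce it.

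I'd use the lowest PMA dose that differentiates your cells, trying 1–10 nM, then wash several times and move them to fresh plastic before collection. Run a PMA titration on the macrophages, counting total nuclei as well as osteoclasts, and ideally measure PMA in the conditioned medium by LC-MS. A cell-free mock preparation is useful, but it misses PMA released from cells. I'd only credit a secreted factor if the effect persists once residual PMA is below the level that changes your counts.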